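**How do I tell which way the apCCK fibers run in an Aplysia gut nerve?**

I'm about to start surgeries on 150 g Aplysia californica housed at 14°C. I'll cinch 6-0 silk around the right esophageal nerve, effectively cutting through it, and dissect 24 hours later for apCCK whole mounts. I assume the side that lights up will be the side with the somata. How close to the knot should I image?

Image a good stretch on both sides, and move your dissection to three days. Going by experience at the bench, you will see no change at 24 hours, and 48 hours is hit or miss.

Don't count on either side lighting up, either. In this preparation, apCCK staining drops between the tie and the buccal ganglion, while the gut side stays about as bright as an intact nerve. You could easily dismiss a successful experiment by looking only for a hot spot.

Put the tie midway between the ganglion and the first branches, and leave the left nerve alone. On day three, fix both nerves still attached to the ganglion and stain them as one piece. Without changing microscope settings, collect mean pixel intensities from both tied segments and the corresponding parts of the left nerve.

The segment that fades has lost its connection to the somata, so a weak ganglion side points to the gut for most of the stained fibers. Follow up with several biocytin backfills toward the gut, and look for filled cells that also stain for apCCK.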